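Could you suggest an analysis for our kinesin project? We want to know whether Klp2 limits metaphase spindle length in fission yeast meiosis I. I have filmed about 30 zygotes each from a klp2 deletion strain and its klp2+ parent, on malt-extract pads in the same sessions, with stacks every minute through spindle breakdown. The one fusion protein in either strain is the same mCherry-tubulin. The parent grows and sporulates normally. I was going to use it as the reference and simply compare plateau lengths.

A fluorescent tag on a spindle motor can weaken it in meiosis I even when growth and spore counts are normal. That becomes a problem when a strain with a tagged motor is taken to represent native activity, and it calls for validation by division, medium and phase. Your only fusion is on tubulin and is shared by both strains. The parent has native Klp2, so it is the right reference, and you can make the comparison as planned.

1. Code the movie names so that whoever measures them does not know the genotype. Identify meiosis I as the first spindle formed in each zygote.
2. Locate both spindle ends in each stack and calculate their separation in three dimensions. Look at the images as you go, and note any monopolar or otherwise unusual spindles.
3. Plot length against time and mark assembly, the metaphase plateau and anaphase elongation, applying the same boundary rules to both strains. Report how many cells lack a clear plateau.
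4. Average the length across the plateau to get one value per zygote. Record its duration too. Successive frames from one cell are not independent observations.
5. Subtract the parent's mean from the deletion's mean. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation between zygotes and n is their number. With your sample, the difference plus or minus two standard errors is an approximate 95% interval.
6. Plot the values by session to see whether the difference is consistent. If the sessions vary, include session as a blocking factor.

Thirty zygotes per strain should reveal a large shift. A longer plateau spindle in the deletion would support the conclusion that Klp2 limits metaphase length under your imaging conditions. The movies you already have are sufficient for this question, and you need no additional strains or mitotic recordings.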